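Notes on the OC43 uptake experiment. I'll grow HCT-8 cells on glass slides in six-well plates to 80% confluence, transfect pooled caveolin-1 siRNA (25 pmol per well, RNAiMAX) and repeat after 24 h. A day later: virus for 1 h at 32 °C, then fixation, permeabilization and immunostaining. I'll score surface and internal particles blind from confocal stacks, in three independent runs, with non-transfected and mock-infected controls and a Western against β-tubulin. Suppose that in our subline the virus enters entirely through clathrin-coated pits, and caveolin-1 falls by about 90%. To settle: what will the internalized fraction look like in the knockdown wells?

Caveolin-1 is the structural protein of caveolae. Clathrin-coated pits assemble from clathrin and adaptors such as AP-2, and pinch off using dynamin, without needing caveolin-1. A 90% knockdown will therefore deplete caveolae while leaving this virus's entry route working.

The knockdown wells differ from the non-transfected controls in also receiving two rounds of lipid and siRNA. To change the result, that treatment would have to disturb clathrin uptake substantially. However, 25 pmol per well is a routine dose, roughly 10 nM, and the cells have a day after the second transfection, so a large effect is unlikely. Modest changes in virus binding would also mostly cancel, because I divide internal particles by all cell-associated particles.

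The internalized fraction should be about the same as in non-transfected cells, within the scatter of the three runs. After the hour at 32 °C, both should show a similar mix of surface and internal puncta, and mock-infected cells only background. The Western will show caveolin-1 at about a tenth of control relative to β-tubulin, with no matching fall in uptake.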